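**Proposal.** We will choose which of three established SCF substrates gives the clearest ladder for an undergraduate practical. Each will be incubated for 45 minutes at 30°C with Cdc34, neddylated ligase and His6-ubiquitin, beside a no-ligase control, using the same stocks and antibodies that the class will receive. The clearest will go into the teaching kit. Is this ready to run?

**Review.** This compares several proteins through one tagged reagent, and an added group can hamper some molecular contacts more than others. His6-ubiquitin can indeed suppress one substrate's modification while sparing another's, and it may do so here. That misleads when the outcome is taken to show what the ligase prefers with natural ubiquitin.

You are asking only what works best with the class's own stocks. A substrate hampered by the tag in your trial would be equally hampered on the students' benches, so passing it over would be the correct decision. An untagged comparison couldn't change your choice.

Go ahead as written. Keep the incubation and blotting conditions those of the practical, and pick the substrate whose ladder is easiest to distinguish from its no-ligase lane.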